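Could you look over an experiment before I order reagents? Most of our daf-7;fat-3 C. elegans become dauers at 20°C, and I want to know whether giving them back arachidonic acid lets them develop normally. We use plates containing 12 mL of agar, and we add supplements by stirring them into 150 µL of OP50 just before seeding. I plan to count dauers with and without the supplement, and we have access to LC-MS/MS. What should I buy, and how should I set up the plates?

Buy high-purity methyl arachidonate. Free arachidonic acid is the obvious purchase, but when stirred into the food at seeding it can fail at a dose where the methyl ester rescues. You could then wrongly dismiss the lipid. The sodium salt may fail too, since it becomes the same species as the acid in buffer. The ester presumably crosses membranes better, although that is unproven.

1. Dissolve the ester in ethanol at 100 mM (31.9 mg/mL), a reasonable though unoptimized stock. Freeze it under inert gas.
2. Aim for 50 µM over the agar volume. Stock volume is target concentration × agar volume ÷ stock concentration, so each plate needs 6 µL. Calculating over your lawn would underdose eightyfold.
3. Mix the stock into the OP50 immediately before seeding. Give vehicle plates 6 µL of ethanol.
4. Keep cholesterol at 13 µM, because a large excess partly rescues by itself.
5. Include 90 nM Δ7-dafachronic acid plates to confirm that the arrest can be rescued. Add 50 µM free acid plates if you want to check the effect of chemical form, since the direct evidence covers only one dose and background.
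6. Place 80–100 eggs or L1 larvae on each plate and score after 72 hours at 20°C. Rescue may be partial.
7. Before accepting a negative, wash the worms and measure arachidonate or its products by LC-MS/MS. Successful delivery should restore 2-arachidonoylglycerol (2-AG) and anandamide, which are otherwise undetectable in fat-3 mutants.

If the ester works, the active molecule could still be one of those products, so test each at 50 µM. Because 2-AG might simply deliver arachidonate, also try its non-hydrolysable analogue, noladin ether.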